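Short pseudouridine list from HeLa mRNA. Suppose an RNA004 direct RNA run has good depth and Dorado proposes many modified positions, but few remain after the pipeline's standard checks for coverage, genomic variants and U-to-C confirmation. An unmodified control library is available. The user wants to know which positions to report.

Suspect the confirmation step. Dorado can detect fully modified synthetic sites that generate almost no C calls, so this step can remove true positives. Call sites by subtracting the control's Dorado rate from the sample's, without excluding any for low mismatch alone. Outcomes differ across labs, so inspect both readouts in both libraries at several well-established, highly modified HeLa positions with at least 20 reads. Low values for both call for a synthetic standard before negatives are trusted. Mismatch far above control remains useful support. High Dorado values with low mismatch mean disabling the step and rerunning.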